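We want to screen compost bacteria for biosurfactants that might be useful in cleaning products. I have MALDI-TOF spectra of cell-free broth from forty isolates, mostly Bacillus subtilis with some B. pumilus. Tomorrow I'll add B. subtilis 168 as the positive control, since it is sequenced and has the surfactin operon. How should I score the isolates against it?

Your control, strain 168, has defective Sfp, so its surfactin enzymes are never activated. Its empty spectrum would make a working assay look broken. Type strains can also have the genes without the lipopeptide, so choose chemically verified surfactin and pumilacidin producers and include them in every batch.

Score each isolate on its own fragment-confirmed peaks. Before rejecting any, measure a cell wash made with 50% acetonitrile and 0.1% trifluoroacetic acid. A good pumilacidin producer retains most of it on the surface, and its broth may show mainly bacillibactin.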